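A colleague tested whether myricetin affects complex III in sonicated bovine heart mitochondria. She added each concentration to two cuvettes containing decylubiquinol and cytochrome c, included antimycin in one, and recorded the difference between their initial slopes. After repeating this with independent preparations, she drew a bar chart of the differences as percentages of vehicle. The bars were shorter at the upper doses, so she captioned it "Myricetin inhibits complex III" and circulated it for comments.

The chart cannot yet support its caption. Myricetin is redox-active, and a faster antimycin-insensitive reaction would shorten those bars even with an unchanged total. Matching blanks by dose does not prevent this.

She should plot total, insensitive and subtracted rates together in absolute units, with confidence intervals for changes from each preparation's vehicle. A falling total over a stable background would support inhibition. If the background rose while the total clearly held, the caption should say so, adding that this suggests nonspecific electron transfer and does not establish inhibition.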